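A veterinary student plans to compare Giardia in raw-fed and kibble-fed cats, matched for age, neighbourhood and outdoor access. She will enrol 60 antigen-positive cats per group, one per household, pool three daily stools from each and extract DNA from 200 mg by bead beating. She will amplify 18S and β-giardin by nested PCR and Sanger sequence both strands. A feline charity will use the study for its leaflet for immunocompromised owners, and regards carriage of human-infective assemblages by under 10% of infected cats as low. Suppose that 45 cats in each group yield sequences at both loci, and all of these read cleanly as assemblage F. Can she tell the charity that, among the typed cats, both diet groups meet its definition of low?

Your numbers are the first thing I'd check. With none out of 45, the exact two-sided 95% upper limit is about 7.9%, so each group clears 10%, provided a cat carrying a human-infective assemblage would have been recognised. One cat per household supports independence, and the 15 untyped cats per group don't undermine a statement restricted to typed cats.

Could F be a misidentification? The 18S fragment separates A from F by very little, but β-giardin distinguishes them well, and you have both strands. Raw meat could contribute passing Giardia DNA from livestock, but that would add other assemblages, and you see none. Bead beating can shear DNA, and stool brings inhibitors, though these samples evidently amplified.

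What about a cat carrying F together with A or B? Pooling three stools catches intermittent shedding, but it also dilutes a type shed on only one day. Nested PCR gives sensitivity, but it also makes templates compete for the same primers, so the abundant or better-matched one can take over. Sanger sequencing then typically misses anything below roughly 15 to 20% of the product. A cat shedding mostly F with a little A could therefore read cleanly as F on both strands, and the second locus would share that blind spot.

That matters because the charity's definition concerns carriage, which includes minority infections. I can't tell from these results whether any are present, but there is little room for them: just one positive among 45 lifts the upper limit to about 11.8%.

So I'm confident she can't yet say that both groups meet the definition. She can say that F was the only assemblage detected, by a method that can miss mixed infections. Before the leaflet calls carriage low, she should test the existing extracts with A-specific and B-specific PCRs, shown to detect small amounts of target in stool DNA containing excess F. If all remain negative, she can make the claim for the typed cats.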